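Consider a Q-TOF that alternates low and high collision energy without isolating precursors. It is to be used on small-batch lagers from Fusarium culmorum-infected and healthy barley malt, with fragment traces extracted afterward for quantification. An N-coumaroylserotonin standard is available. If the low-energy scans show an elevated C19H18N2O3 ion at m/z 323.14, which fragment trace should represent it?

Most people would extract the standard's 147.04. But precursor mass reflects only formula, while these amides commonly split to give an acyl ion: 147.04 for coumaroyl, 131.05 for cinnamoyl. One isomer's trace can therefore miss another. In small-scale lager from heavily inoculated barley, this feature gives 131.05 and elutes apart from N-coumaroylserotonin, so it is a different compound. Hence, isolate 323.14 in spiked and unspiked extract and compare retention and acyl ions. If both agree, use the standard. If they differ as described, try the 323.1 → 131.05 pairing, checking sensitivity and selectivity on both beer groups before quantifying.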